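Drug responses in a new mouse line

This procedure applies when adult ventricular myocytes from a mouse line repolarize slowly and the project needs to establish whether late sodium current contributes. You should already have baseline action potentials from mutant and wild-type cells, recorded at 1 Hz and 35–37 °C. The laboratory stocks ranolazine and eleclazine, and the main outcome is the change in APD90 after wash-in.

1. Choose 10 µM eleclazine for the main test, because it is more selective and should shorten APD90. Expect 30 µM ranolazine to prolong it, even though mice have negligible IKr. Other targets are presumably responsible, so a failed ranolazine rescue cannot rule out late current.

2. Treat wild-type cells as well. They also shorten with eleclazine, so a mutant response alone does not demonstrate a disease-specific effect.

3. Verify block at the same concentration, because duration reflects many currents. Apply one-second steps from −120 to −20 mV every ten seconds. Subtract the current left after replacing external sodium with N-methyl-D-glucamine, integrate over 350–800 ms and normalize to capacitance.

4. Report 100 × (drug APD90 − baseline APD90)/baseline APD90 for every cell. Include APD90 − APD25, since only late repolarization may change.

5. Interleave time-matched vehicle recordings, because drift can imitate either drug.

6. Run a pilot before fixing sample sizes. These expectations rest on little data and may not hold at other concentrations or faster pacing.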